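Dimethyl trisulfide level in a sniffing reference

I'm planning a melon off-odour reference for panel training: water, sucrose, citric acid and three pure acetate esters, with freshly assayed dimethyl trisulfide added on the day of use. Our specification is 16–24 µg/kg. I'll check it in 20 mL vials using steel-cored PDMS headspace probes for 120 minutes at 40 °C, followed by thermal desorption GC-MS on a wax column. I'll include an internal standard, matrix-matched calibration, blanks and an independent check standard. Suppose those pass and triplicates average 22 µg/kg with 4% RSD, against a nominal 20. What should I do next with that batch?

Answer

The question is whether anything could make your batch respond differently from your calibrants while all those checks still pass.

The first candidate is the analyte's reactivity. Dimethyl trisulfide can break down or disproportionate on hot metal, giving dimethyl disulfide among other products, and you are desorbing from a steel-cored probe. That would matter if you were trying to establish which sulfides were originally present. Here you are measuring one deliberately added compound against standards that see the same probes and heat. A consistent loss is absorbed into the calibration, while erratic loss should show in the replicates or the independent check.

Next is the two hours at 40 °C. In real melon, sulfur precursors, thiols and enzymes could create or consume trisulfide during extraction. Your mixture has none of them, since sucrose, citric acid and pure acetate esters supply no sulfur. Slight sugar inversion or ester hydrolysis will happen equally in the matched standards. Nor should the esters crowd out the analyte, because PDMS takes compounds up by partitioning into its bulk, and the calibrants carry the same ester load anyway.

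That leaves the distance from the limit. A 4% RSD at 22 µg/kg means a standard deviation of about 0.9 and a standard error of about 0.5. Even with only three replicates, the one-sided 95% upper bound from repeatability is roughly 23.5. Calibration adds some uncertainty, but your check standard gives no reason to suspect a substantial bias. Being 10% above nominal is the sort of deviation a 16–24 specification exists to accommodate, and diluting towards 20 would only add handling of a volatile compound. Same-day addition also leaves little time for ageing, which would tend to move the level down into the range.

Accept the batch, record it as 22 µg/kg, and use it for that day's panel training as planned. On those results I would be confident it is fit for the job, with no adjustment or further analysis.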